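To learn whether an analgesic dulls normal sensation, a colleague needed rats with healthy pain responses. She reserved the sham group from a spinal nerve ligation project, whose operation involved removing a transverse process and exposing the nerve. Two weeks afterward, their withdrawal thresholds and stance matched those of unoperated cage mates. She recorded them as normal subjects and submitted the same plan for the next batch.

These rats lost bone only two weeks ago and may still overreact to painful forces despite normal thresholds. Labs disagree on this, so test the next batch preoperatively and at two weeks, alongside unoperated rats. Grade responses from 0 (none) through 2 (withdrawal) to 4 (licking or biting), continuing to about 100 g. Integrate max(mean grade − 1.2, 0) over force, always starting where the preoperative mean reached 1.2. Call the shams normal only if the confidence interval rules out a meaningfully greater operated-side area increase than in unoperated rats.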